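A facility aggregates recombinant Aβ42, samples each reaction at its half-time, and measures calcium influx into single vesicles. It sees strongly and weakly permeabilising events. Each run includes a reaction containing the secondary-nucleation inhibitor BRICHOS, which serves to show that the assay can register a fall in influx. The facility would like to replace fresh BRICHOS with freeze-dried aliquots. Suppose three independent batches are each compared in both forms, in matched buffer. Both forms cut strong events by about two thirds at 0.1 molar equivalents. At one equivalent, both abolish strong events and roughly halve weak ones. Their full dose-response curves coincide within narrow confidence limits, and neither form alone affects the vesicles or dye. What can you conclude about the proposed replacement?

The BRICHOS reaction has a narrow job, which is to show that the assay can register a fall in calcium influx. The freeze-dried material needs to do that as reliably as fresh protein does.

During drying and reconstitution, some protein could stick to the vial, precipitate or change its oligomeric state. A meaningful loss of activity would shift the dose-response curve. Agreement at one equivalent alone could hide that through saturation, but the forms also agree at 0.1 equivalents, where inhibition is partial, and across the full curves within narrow limits. Three independent batches make a lucky preparation unlikely.

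The aliquot next enters the aggregation reaction, bringing along any salts or altered pH, and the matched buffer deals with that concern. BRICHOS then slows aggregation and may redirect peptide into other species, so the mixture at half-time need not resemble the uninhibited one. That matters for interpreting mechanism, but both forms are sampled by the same rule and give the same result.

From there, BRICHOS travels with the sample onto the vesicles. Damaged protein might puncture membranes or interfere with fluorescence, yet neither form alone affects the vesicles or dye. It could also bind existing Aβ aggregates and keep them off the membrane, but that would still be a real fall in influx, which is all this control must show.

Finally, the events are counted as strong or weak. About half the weak events survive one equivalent, but they survive fresh protein equally, so they do not indicate damage from drying. Nor does their persistence establish that they arise by a different pathway.

I conclude that freeze-dried aliquots can replace fresh BRICHOS as this assay's inhibition control, and the facility should switch, using the tested preparation and its usual dose. The comparison does not establish shelf life, so the one precaution is to track the suppression already measured in each run against aliquot age. I am very confident in the replacement for this purpose.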